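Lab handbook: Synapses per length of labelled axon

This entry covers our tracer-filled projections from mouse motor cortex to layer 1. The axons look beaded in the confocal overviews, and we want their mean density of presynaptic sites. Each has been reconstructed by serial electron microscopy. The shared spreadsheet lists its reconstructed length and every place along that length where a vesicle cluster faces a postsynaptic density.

1. Check what was counted. Fluorescent swellings can lack synapses and miss those between swellings. Reported errors vary between labs, so such counts need local calibration or a sensitivity range. Our spreadsheet lists synapses identified directly along the whole axon, so neither problem arises.
2. Divide the number of sites by the reconstructed length. Apply no correction, because the beads played no part in the count.
3. Report the mean with an interval from resampling animals, because axons from one mouse are not independent.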